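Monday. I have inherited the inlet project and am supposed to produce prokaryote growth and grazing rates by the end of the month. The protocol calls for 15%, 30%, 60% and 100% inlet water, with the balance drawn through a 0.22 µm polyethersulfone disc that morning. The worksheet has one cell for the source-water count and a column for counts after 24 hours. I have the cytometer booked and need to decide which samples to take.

Above all, I need a time-zero count from every bottle. About a tenth of the prokaryotes will probably come through that disc, so scaling the source count by the mixing ratio would start too low.

My expectation is N₀ = N[D + (1 − D)f], with N the source count, D the inlet-water fraction and f the fraction passing. Taking f = 0.12, my diluted bottles begin at 25%, 38% and 65% of source. The 15% bottle would otherwise gain a spurious 0.5 per day, pushing up both fitted rates.

I can't lean hard on the usual 9-15%, which is thinly supported. I'll measure filtrate over source for each batch at full filtration volume, keeping dim events and subtracting no filtrate blank.

Then I'll fit ln(Nₜ/N₀)/t against D, since grazers still scale with D. The intercept is growth and the downward slope is grazing.

I also want one bottle of filtrate incubated alone. Its cells will be small, with extra Pelagibacterales and Actinobacteriota, so I should flag that composition shifts along the series.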